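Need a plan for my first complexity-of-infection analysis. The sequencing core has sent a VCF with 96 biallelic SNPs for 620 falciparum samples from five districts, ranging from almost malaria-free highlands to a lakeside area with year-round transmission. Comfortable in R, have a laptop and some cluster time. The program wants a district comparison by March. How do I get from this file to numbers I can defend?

I'd estimate complexity of infection (COI) with THE REAL McCOIL and make the proportion of polyclonal infections your main comparison, with mean COI second. A 96-SNP panel separates one clone from several well, but loses precision at high COI. Ask the core now for allele depths, controls, plate layouts and confirmation that heterozygous calls were allowed.

Read the file with vcfR and call genotypes from allele depths. Reasonable starting rules are at least 20 reads per call, with a heterozygote needing a minor allele of at least 5% and three reads, tuned against single-strain controls. Drop SNPs and then samples with over 20% missing, along with SNPs that are nearly monomorphic, tightly linked or heterozygous in clonal controls. Tabulate losses by district and plot heterozygosity against depth and plate, since either can mimic a district effect.

Run the categorical model, coding homozygotes as 0 or 1, heterozygotes as 0.5 and missing as -1. Start with 10,000 iterations and 1,000 burn-in. Set each district's maxCOI to the highest COI that independent local genotyping supports, perhaps 4 or 5 in the highlands and 20 or more lakeside, keeping the starting value, M0, within it. At low transmission, a generous cap occasionally gives single-clone samples very high estimates, while too tight a cap hides complex infections. Test on the laptop, then run three chains on the cluster, extending them if they disagree. Fit districts separately because allele frequencies may differ, but compare with a pooled fit wherever you have fewer than about 50 samples, as the highlands may.

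Report each district's sample size and estimates with 95% intervals, bootstrapping by village or clinic if sampling was clustered. Compare polyclonality by logistic regression, adjusting for age, parasite density, season and clinical versus survey sampling. Request that metadata now, as it often takes longest.

To defend the ranking, repeat with 2% and 10% minor allele thresholds and cross-check against Fws from moimix. The right cap is uncertain, so report results under several. Distrust high estimates with few heterozygous calls, and raise the cap if strongly heterozygous samples reach it. If depth is good, coiaf offers a second estimate from read fractions, while MOIRE is preferable if the core can supply microhaplotypes. Where rankings shift, call those districts indistinguishable. Tell the program that COI tracks transmission only roughly, and that complex highland infections may be imported, so travel histories matter.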